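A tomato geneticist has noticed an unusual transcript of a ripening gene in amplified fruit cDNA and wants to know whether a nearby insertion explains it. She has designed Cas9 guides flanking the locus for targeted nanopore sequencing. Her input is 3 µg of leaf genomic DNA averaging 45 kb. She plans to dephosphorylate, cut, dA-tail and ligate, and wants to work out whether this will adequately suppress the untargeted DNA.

Targeted reads arise when adapters join the phosphorylated ends that Cas9 creates. Dephosphorylated background retains 3′ hydroxyls, which in short amplified cDNA apparently collect enough adapters to crowd pores unless blocked with terminal transferase and ddGTP.

With two ends per molecule and 660 daltons per base pair, picomoles of ends ≈ 3 × micrograms ÷ kilobases. Her 45 kb input gives 3 × 3 ÷ 45 = 0.2 pmol, one-thirtieth of the figure for 1.5 kb cDNA. That burden is small, so she should dephosphorylate, cut, tail and ligate as planned.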